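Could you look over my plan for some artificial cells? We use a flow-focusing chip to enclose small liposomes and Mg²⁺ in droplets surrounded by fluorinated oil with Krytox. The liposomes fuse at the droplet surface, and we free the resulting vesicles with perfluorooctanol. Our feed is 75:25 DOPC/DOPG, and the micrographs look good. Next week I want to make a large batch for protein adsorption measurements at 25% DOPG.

Calibrate the feed before scaling up. Droplet fusion and release can retain DOPC only a third as well as DOPG, turning your 25% into roughly 50%.

Measure feed and product by LC-MS with internal standards. Calculate each lipid's product-to-feed ratio and normalize it to DOPG's. Divide the target fractions by these retentions, then rescale to 100%. A DOPC retention of one third would mean feeding 10% DOPG.

That estimate is untested on your chip, so try feeds on either side as well, and confirm the finished composition by LC-MS.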